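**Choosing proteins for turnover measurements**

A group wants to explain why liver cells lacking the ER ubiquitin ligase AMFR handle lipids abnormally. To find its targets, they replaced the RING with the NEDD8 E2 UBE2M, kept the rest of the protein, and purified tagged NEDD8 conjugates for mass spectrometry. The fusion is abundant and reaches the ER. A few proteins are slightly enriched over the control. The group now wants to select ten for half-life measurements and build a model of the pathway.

This fusion still carries AMFR's multipass membrane region. Such a construct can be well expressed yet transfer almost no NEDD8, so the slight enrichments may be background. Establish labeling before selecting anything for turnover measurements.

Fuse UBE2M to two short cytosolic pieces, the ubiquitin-binding CUE domain and CUE extended through the E2-binding G2BR region. These can label even a membrane-anchored substrate. Express both, and the existing fusion, separately in AMFR knockout cells with His-biotin-NEDD8, using unfused AMFR as the baseline. Blot for expression, total NEDD8 conjugates and modification of the known substrate FAF2. Keep only constructs that pass both activity tests. The evidence favoring short fragments is qualitative, so let these blots decide.

Repeat the screen, preferably with two active fusions, using nickel and then streptavidin purification. Include unfused UBE2M and a binding-defective fragment, because CUE may capture other ligases' ubiquitinated substrates. Confirm binding and ubiquitination with intact AMFR, and choose the ten proteins from those that pass. The model should allow for missed substrates recognized within the bilayer.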